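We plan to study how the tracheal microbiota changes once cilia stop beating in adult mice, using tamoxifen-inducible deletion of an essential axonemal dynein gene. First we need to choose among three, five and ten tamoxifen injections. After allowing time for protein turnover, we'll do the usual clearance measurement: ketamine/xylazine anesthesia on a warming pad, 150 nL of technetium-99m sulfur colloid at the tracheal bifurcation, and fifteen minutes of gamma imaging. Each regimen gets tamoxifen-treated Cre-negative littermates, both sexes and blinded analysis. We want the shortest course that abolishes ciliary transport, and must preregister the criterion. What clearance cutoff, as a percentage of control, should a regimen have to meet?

My first instinct is something like 10% of control, but that assumes a trachea without beating cilia clears almost none of the label. The gamma camera only records radioactivity leaving a region. That is a reasonable measure of ciliary transport when cilia dominate, but I need to know what it reads when they contribute nothing.

Decay is negligible, about 3% in fifteen minutes with a six-hour half-life, and correctable. Sulfur colloid is poorly absorbed, and cough is unlikely to matter in anesthetized mice. Warming and tamoxifen-treated littermates cover temperature and drug effects.

However, the animal is still breathing, and the label arrives in liquid. A volume of 150 nL sounds tiny, but spread ten micrometers deep it covers fifteen square millimeters, a sizable part of a mouse trachea. Surface spreading, airflow and airway motion could all move it out of the measured region without cilia. I do not know how large that contribution is, and Cre-negative mice cannot tell me. If it were 30% of control, a 10% cutoff would reject even complete ciliary arrest. A lenient cutoff could instead accept a mosaic epithelium whose surviving cilia still move bacteria, undermining the microbiota study.

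Could I use the ten-injection group as the floor? A plateau across regimens might equally reflect incomplete recombination or persistent dynein, so I would still need to see the cilia. Once I am looking at them, I can measure transport directly.

Any percentage chosen now carries a real risk of selecting the wrong regimen, so I would keep gamma clearance as a secondary outcome with no cutoff. I would preregister the shortest course in which every animal's freshly excised, warmed trachea shows no directed bead transport and no coordinated beating on high-speed video, in prespecified fields along its length, while identically handled littermate tracheas show both.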